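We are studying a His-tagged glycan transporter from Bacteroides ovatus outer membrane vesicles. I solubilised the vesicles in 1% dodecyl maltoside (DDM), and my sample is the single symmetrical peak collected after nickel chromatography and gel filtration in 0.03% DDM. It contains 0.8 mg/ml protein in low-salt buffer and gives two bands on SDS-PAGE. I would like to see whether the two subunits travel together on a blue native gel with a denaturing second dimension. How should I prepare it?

You can load this in the ordinary way. Extra preparation matters when a crude vesicle extract goes onto the gel, because such extracts can smear even after clarification, possibly from their high lipid content. Those samples can benefit from dilution in 0.5% DDM and reconcentration on a 100 kDa ultrafilter. Your transporter has already passed through two columns in detergent, which separate it from the bulk membrane lipid. Washing it again would mainly risk losing protein.

Keep the peak fraction cold and spin it briefly to remove any aggregates. Put a few micrograms in native sample buffer, maintaining 0.03% DDM. Immediately before loading, add Coomassie G-250 to about a quarter of the detergent concentration, which is roughly 0.008%. Run duplicate lanes beside native standards. Stain one, and equilibrate the other in SDS sample buffer for the second dimension.

If the subunits migrate together, their spots will lie on one vertical line beneath the native band. Report the native mass as approximate, since soluble standards behave differently from membrane proteins.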